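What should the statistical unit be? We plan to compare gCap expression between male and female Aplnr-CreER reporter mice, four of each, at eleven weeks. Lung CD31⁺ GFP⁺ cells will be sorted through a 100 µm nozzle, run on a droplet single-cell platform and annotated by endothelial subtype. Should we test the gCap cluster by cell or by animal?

Best answer: Either test depends on what goes into it, and a sort based on one driver can include unintended relatives. Aplnr-CreER marks some artery and vein cells along with gCap cells, including venules that express Gpihbp1. In a bulk library from this gCap-enriched gate, a sex difference in their numbers could masquerade as regulation.

That error requires RNA to be mixed before the cells are identified. Yours keep their own barcodes, and annotation from whole profiles assigns arterial and venous cells their own labels before you test anything.

So leave the sort as it is, and test by animal. Sum raw counts across each mouse's gCap cells, then compare four against four in edgeR or DESeq2. Cells from the same mouse aren't independent replicates.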